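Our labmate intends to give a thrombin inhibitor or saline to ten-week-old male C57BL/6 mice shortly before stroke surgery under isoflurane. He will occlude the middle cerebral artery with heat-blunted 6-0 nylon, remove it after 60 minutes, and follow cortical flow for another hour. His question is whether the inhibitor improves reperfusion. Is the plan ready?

The nylon is bare, so his saline mice will climb back to approximately 85% of baseline, which could conceal a real benefit. Collagen on the filament keeps recovery near one third, probably by provoking thrombosis. Cathepsin G inhibition beforehand improves that reflow; whether thrombin inhibition does is for his experiment to answer.

He should dip each blunted filament repeatedly in 1 mg/ml collagen suspension and air-dry it, depositing about 5 µg. Approve the plan with coated filaments in both groups and care suited to infarcts roughly twice the usual size.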